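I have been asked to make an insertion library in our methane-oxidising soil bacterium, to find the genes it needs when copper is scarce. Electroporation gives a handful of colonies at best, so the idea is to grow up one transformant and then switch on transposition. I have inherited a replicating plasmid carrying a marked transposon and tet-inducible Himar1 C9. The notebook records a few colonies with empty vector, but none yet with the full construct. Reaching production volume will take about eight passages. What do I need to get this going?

Most people would electroporate more DNA and keep C9, since it has about 50 times wild-type activity in E. coli. But promoters leak. Early excision can destroy the donor, and early insertion can hit essential genes. Losing a fraction p of cells per generation leaves a relative yield of (1 − p)^g after g generations. If I lost a tenth each time, thirty generations would leave about 4%. I can compensate for a slower enzyme by inducing more cells, provided I have a living strain.

So my main decision is the enzyme: I want the most active one that lasts eight passages. C9 is Q131R plus E137K. I will restore glutamine 131 and keep E137K, which has roughly 20 times wild-type activity in E. coli. Q131R alone and wild type are my reserves.

The rest follows in order:

1. I will add a theophylline riboswitch to the tet control, accepting lower induced expression for a quieter background.
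2. I will passage transformants under selection beside empty vector at least eight times. If they fade while transposon-only and transposase-only controls thrive, I will lower activity or translation again.
3. I will try each inducer alone and both together, because the riboswitch may merely dampen translation.
4. I will expand, induce, and sequence induced and uninduced samples. Retained plasmid may swamp the reads, so only unique transposon-chromosome junctions count.
5. I will compare independent transformants to judge whether recurring sites are hotspots or clones that arose before induction.
6. I will pool independent inductions until unique sites plateau at adequate depth.

This design survives passage and gives insertions in Chlamydia, though saturation has not been shown. Premature transposition is also only an inferred explanation for C9 failure. My passage test will have to settle what our organism can carry.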